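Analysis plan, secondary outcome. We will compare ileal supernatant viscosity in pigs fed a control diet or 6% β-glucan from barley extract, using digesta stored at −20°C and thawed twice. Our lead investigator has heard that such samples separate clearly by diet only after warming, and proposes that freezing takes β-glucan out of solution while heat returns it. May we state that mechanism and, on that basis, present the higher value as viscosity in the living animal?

We will do neither. The effect itself is dependable: these supernatants barely differ by diet until heated, when extract samples reach several to nearly a hundred times the heated control. Redissolving is an unproven explanation, however, and heat might generate thickness that fresh digesta lacked. Other extract components may also contribute.

All supernatants, controls included, will be measured, held at 80°C for 10 minutes, cooled and remeasured. We will mention the mechanism as a hypothesis, contrast heated treatment with heated control, and present both sets of values as properties of stored digesta.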